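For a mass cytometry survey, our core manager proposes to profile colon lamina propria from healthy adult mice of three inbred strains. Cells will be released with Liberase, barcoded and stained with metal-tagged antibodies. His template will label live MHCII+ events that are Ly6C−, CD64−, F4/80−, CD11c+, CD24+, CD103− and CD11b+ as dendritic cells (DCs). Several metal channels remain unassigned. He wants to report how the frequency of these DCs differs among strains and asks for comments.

The template needs one more split. Metal tags change how markers are detected, but the same cells meet his definition. In healthy mouse colon, they include conventional DCs, CD14+CD26+ DCs and CD14+CD26− atypical macrophages. The macrophages lack CD64, F4/80, CD88 and CX3CR1, so none of those markers will remove them. A strain with more of them would appear to have more DCs.

Excluding CD14 would create a different error. The CD14+CD26+ cells depend on FLT3L and induce Th17 cells in culture, and they belong in the DC count. The CD26− cells are largely spared by FLT3L loss, are more phagocytic and do not induce Th17 cells in culture.

I would revise the plan as follows:

1. Assign CD14 and CD26 their own metals, stain them together and include a CD26 isotype control.
2. Collect the same colon region from each mouse. Both subsets are abundant distally, and the atypical macrophages are also abundant proximally.
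3. After debarcoding, select live, single MHCII+ cells and exclude those expressing Ly6C, CD64 or CD88.
4. Gate CD11c+CD24+ cells and then CD103−CD11b+ cells. Count CD103+ DCs separately.
5. Plot CD14 against CD26, and record CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages for each mouse.

The CD14+ subsets together account for roughly 30% of the gate, but that estimate is no substitute for measuring each animal.

He should try the panel on a few samples first, inspecting the CD64− gate before any CD14 exclusion. If conventional macrophages stain well for CD14 and the gate contains negligible CD14+ cells, the original template can stand for that condition. Mass cytometry destroys the cells, so confirming vacuoles, phagocytosis or Th17 induction would require a parallel fluorescence sort.

I would approve the survey with both antibodies added and, unless that pilot clears the original gate, report all three populations by strain.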